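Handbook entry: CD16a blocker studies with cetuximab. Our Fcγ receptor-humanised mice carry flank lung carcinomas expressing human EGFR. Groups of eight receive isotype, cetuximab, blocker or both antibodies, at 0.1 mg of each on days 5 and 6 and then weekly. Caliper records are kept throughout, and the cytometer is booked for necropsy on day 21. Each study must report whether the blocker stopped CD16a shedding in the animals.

1. **Collect anticoagulated blood and make its NK cells the primary readout.** Cetuximab lowers their CD16a, and an effective blocker prevents this. Tumour NK cells and macrophages can show lower CD16a under that same combination, probably because synthesis and internalisation also govern surface levels.
2. **Lyse red cells and stain promptly in the cold.** This limits shedding after collection. Use an anti-human CD16 clone confirmed not to compete with the blocker, since competition mimics loss.
3. **Gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells.** Monocytes may have no loss to rescue. Never define NK cells by CD16, which would discard those that shed it.
4. **Plot 100 × CD16a⁺ NK cells / all NK cells per mouse.** Set positivity with a fluorescence-minus-one control.
5. **Confirm that cetuximab falls below isotype, then test whether the combination exceeds cetuximab.** Rescue requires a loss.
6. **Pilot both differences before setting acceptance limits.** The blood–tumour contrast rests on one blocker, model and time point. If blood is unclear, check that the blocker preserves surface CD16a and reduces soluble CD16a in PMA-stimulated NK cells.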